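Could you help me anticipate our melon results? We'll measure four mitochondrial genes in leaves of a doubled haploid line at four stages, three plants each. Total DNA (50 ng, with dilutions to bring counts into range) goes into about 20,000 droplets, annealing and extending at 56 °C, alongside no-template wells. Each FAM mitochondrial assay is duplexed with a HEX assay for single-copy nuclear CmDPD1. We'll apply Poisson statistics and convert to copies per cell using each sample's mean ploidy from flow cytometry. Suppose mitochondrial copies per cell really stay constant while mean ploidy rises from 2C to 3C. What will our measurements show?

Your droplets count amplifiable target molecules, so the FAM-to-HEX ratio gives mitochondrial copies per haploid nuclear genome. Multiplying by mean ploidy converts that to copies per cell.

I first wondered whether CmDPD1 could be miscounted through a second amplifiable locus or poor amplification. A constant error would scale every value equally, so to create a trend it would have to change with leaf stage. A single-copy gene in a doubled haploid has no allelic mismatch, endoreduplication should copy it along with the genome, and endpoint counting tolerates modest efficiency differences. Stage-dependent bias is therefore unlikely. Your dilutions do matter, since 50 ng is roughly five nuclear copies per droplet and the mitochondrial targets will be more abundant.

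Mitochondrial sequences inserted in the nucleus could also give FAM signal, even with no mitochondrial DNA present. However, each amplifiable insertion would add only two copies per cell at 2C and three at 3C. Against the tens or more you would roughly expect, that is small, and it is unlikely to affect all four genes alike.

You should see the raw mitochondrial-to-CmDPD1 ratio fall by about a third, while the ploidy-corrected copies per cell stay flat. For example, 60 copies per cell would give a ratio of 30 at 2C and 20 at 3C, both converting back to 60. The four genes may sit at different levels, but each should be steady across stages.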